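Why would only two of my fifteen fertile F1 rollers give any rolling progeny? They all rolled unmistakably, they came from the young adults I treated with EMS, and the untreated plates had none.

Most of your rollers were probably mosaics, because you treated the parents as adults. EMS usually damages just one strand of the DNA, and the lesion may not become a fixed mutation until several divisions later. After adult treatment, those divisions often happen in the F1 embryo, so only some of its cells carry the mutation. Rolling depends on the hypodermis, which makes the cuticle and separates from the germline lineage in the first few divisions. A worm can therefore roll unmistakably and have nothing to pass on. Your clean controls support EMS as the cause, and two transmitting lines is a useful result.

Less likely, some carry a mutation that shows only weakly or at certain stages or temperatures. An ordinary dominant heterozygote should give about three-quarters rollers, or two-thirds if homozygotes die. Before discarding the thirteen, look through about 100 well-fed adult progeny from each, raised at the original temperature. If none roll, let them go. If a few do, single those. Save any dumpy or otherwise odd animals too, since cuticle collagen alleles can look different when homozygous.

For the two good lines, single about a dozen rollers each and look for plates with no normal progeny. If every plate keeps segregating, the homozygote may be dead, sterile or non-rolling, so maintain the line by picking rollers. Freeze both early and outcross a few times using wild-type males, since rolling males mate poorly.

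For your next F1 screen, treat young larvae, so that mutations become fixed in the parent's dividing germline. Hatch bleached eggs overnight without food, then feed for about 16 to 24 hours at 20°C to reach L2. The best stage is uncertain, but L1 to L3 should do. Expect somewhat smaller broods. Clusters of sibling mutants are usually small, but spread the parents over many plates and count only one line per plate as independent. Pick spare candidates, as some will be sterile, and count a hit only once it transmits. If stage was the problem, most fertile rollers should now do so.

If you mainly want stable lines, treat late L4s and screen the F2, where mutations have already passed through a germline and recessive rollers will appear as well.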